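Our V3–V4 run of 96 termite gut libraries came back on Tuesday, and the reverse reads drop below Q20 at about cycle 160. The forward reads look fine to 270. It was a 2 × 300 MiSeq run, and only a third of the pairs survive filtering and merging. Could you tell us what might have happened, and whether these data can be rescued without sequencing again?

You can probably rescue these data using the forward reads alone. V3–V4 is about 460 bases including primers, so 270 plus 160 cannot span it, while keeping longer reverse reads makes pairs fail filtering. The surviving third may be taxonomically biased.

The likeliest cause is low base diversity combined with overclustering or too little PhiX, followed by a reagent or instrument fault. Ask the facility for cluster density, percentage passing filter and PhiX error rates. Density much above 1,000 K/mm² or PhiX below 5% suggests loading. If both were sensible and other runs also had poor reverse reads, ask about a replacement run.

Try merging once more on about ten samples. Remove primers with cutadapt, then use DADA2 with truncLen around c(260,190) and maxEE of c(2,5). The trimmed lengths need to total at least 440 to 445. Losses at filtering call for shorter reverse reads or a looser maxEE, whereas losses at merging call for more length.

If retention stays below roughly 60%, process all 96 as forward reads truncated to 250 bases after primer removal. You will lose some taxonomic resolution, but community comparisons usually hold up well, and DictDb can help classify termite lineages. Resequence only if you need finer resolution, using 15 to 20% PhiX and 700 to 800 K/mm².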